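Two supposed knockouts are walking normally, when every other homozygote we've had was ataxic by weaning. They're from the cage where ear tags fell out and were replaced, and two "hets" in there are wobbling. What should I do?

The identities were almost certainly swapped at retagging, since two unexpectedly normal mice and two unexpectedly ataxic ones in that cage is just what a swap would produce. Regenotype everyone in the cage from fresh tissue, because the old DNA is tied to the old numbers.

- Give each mouse a second identifier, such as an ear punch, tattoo or microchip, as your protocol allows. An ear punch also supplies the sample.
- Handle one animal at a time, recording its tag, sex, weight and gait as you label the tube, and clean the tools between mice.
- Run the PCR with known wild-type, het and knockout DNA and a water control. Have someone score gait without seeing the genotypes.
- Hold these mice out of breeding and experiments until you have the result. Meanwhile, give the wobbling pair your usual knockout care, including food and gel on the cage floor.

If the wobblers are homozygous and the normal pair are hets, you're done with the diagnosis. Correct the records with a dated note linking old and new identities, and check any data, samples or matings from that cage since the tags were lost. Reassign earlier measurements only where you can establish which individual they came from, and exclude the rest, because genotyping won't distinguish two mice of the same genotype. Genotype any offspring before using them.

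If the fresh results match the current labels, repeat with independent primers or a copy-number assay, and check the parents. Only if that also agrees would I look for residual protein or a background modifier, and I'd ask the vet to examine any confirmed het that wobbles.

To prevent a repeat, keep the punch pattern as a backup to the tag, and regenotype whenever more than one mouse in a cage loses its identification.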